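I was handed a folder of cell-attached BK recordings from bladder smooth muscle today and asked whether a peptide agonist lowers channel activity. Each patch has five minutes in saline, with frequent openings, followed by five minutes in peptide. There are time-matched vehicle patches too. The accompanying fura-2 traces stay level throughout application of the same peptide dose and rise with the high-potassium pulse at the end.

Can I trust a plain before-and-after comparison? It misleads when an agonist raises cytosolic calcium, because the extra calcium stimulates BK channels and offsets inhibition, especially when there is hardly any starting activity. In that case I would want new recordings, with calcium held high by ionomycin in a calcium-containing bath before the agonist went in.

But this peptide leaves the fura-2 signal flat, and the potassium response tells me that the dye could report a rise. I also have plenty of baseline openings. Ionomycin would solve nothing here, so I will analyze the files as they are.

For each period, I will calculate NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is the total time. Fractional inhibition is then 1 − NPo(peptide)/NPo(saline), with one value per cell. I will compare those values with the vehicle group to allow for rundown. Since the membrane potential is unclamped, I will also check that unitary amplitude stays steady. A fall beyond that with vehicle, at unchanged amplitude, will count as inhibition.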